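When does seeing nothing mean that nothing happened? RNA-cutting Cas13d enzymes are sometimes judged safe if they leave ribosomal RNA unbroken. Yet an enzyme can pass that test while disturbing hundreds of genes, possibly because it prefers other RNAs. To be caught, it must do damage of one particular kind.

Likewise, antibody staining shows the copper pump ATP7A mainly when it gathers in a cell's Golgi compartment. A patient's cells can hold a normal amount, thinly spread, and look empty. Both tests demand something beyond the property being sought, and so miss real cases.

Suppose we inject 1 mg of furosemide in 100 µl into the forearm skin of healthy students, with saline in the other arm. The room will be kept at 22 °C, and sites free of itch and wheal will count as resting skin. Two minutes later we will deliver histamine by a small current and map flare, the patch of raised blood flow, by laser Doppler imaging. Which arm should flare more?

Here too, one response is vouching for another. Itch requires a sensation and a wheal requires leaking fluid, just as staining requires a crowded Golgi. Vessels can widen without either, perhaps through unfelt nerve activity or a direct action of the solution.

The furosemide arm may well flare more, inviting a false claim that it has become more sensitive to histamine. Saline alone produces about 3 cm² of flare, and this dose can roughly double that without itch or wheal. Laboratories' results are mixed, so check first. Give each injection without histamine, scanning beforehand and then every minute through the period the challenge will occupy. Subtract that drug-minus-saline difference from the difference with histamine, interpreting any remainder cautiously because overlapping flares need not add neatly.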